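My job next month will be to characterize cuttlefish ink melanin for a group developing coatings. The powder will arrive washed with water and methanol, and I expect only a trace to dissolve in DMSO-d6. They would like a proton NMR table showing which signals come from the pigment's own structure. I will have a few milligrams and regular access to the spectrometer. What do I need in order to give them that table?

Ordinarily I would run one extract and assign whatever the solvent blank lacks, but that could give me a table of some minor, easily dissolved component. In human brain neuromelanin, some first-extract peaks vanish on re-extraction despite earlier washing. For cuttlefish pigment that is a risk to check, and I cannot assume the same peaks or pace.

So I need three successive extracts of one pellet. I can start with 1.0 mg in 0.7 mL of DMSO-d6, stir very slowly for 48 hours, centrifuge, and repeat twice with fresh solvent. I will keep each extract and record them identically with an internal standard. A pigment-free blank will go through the same tubes and reagents so that I can discount its peaks.

A signal that drops out is separable, though it might still be native to the ink. One that stays is not thereby covalently bound. My columns should therefore read "removable" and "persistent".

If everything weakens together, I am exhausting the soluble pool and will rely on diffusion spectroscopy of the first extract. If ratios shift, I will continue until they settle and assign from the later extracts.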